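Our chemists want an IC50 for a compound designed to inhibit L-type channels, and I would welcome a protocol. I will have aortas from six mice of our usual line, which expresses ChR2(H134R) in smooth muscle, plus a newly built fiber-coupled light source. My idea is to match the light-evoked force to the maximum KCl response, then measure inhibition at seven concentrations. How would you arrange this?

Drop the goal of matching KCl. Light bright enough for full force keeps these rings contracting even when L-type channels are shut, so a good inhibitor could give you a nearly flat curve. Nifedipine abolishes the response below about 0.1 mW/mm², where you can expect at most about 60% of maximum. Dim light also avoids the pH rise seen in isolated aortic cells.

Since your source is new, calibrate it first. Confirm that 1 µM nifedipine almost eliminates KCl contraction. Then illuminate paired rings, with and without it, in seven-minute exposures from 0.02 to 7 mW/mm², crowding the points under 0.2. Measure the 470 nm light at the tissue. Your upper limit is the brightest setting where 1 − (nifedipine plateau/control plateau) reaches 0.95.

Expect 0.05 mW/mm² to suit you, with about one-third force holding for some 25 minutes. That leaves little time for seven cumulative additions, so divide concentrations among fresh rings. Check the compound's stability under blue light, include vehicle and nifedipine rings, fit the IC50 to the dim-light data, and verify the target by recording calcium currents.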